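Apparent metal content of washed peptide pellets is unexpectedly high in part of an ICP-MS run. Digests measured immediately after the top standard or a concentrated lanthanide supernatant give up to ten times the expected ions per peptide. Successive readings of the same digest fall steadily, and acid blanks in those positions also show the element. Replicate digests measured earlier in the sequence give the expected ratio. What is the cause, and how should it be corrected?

This is carryover in the sample introduction system. Lanthanide from concentrated solutions lingers in the probe, tubing, nebuliser and spray chamber, then washes into the following samples. The falling readings, contaminated blanks and normal earlier replicates together make that clear.

Reject the affected readings and rerun those digests. Blank subtraction won't rescue them because the contribution changes with time. Use fresh aliquots where possible, since the probe may have contaminated the tubes. The earlier results can stand if their blanks and check standards passed.

Before rerunning, flush with 2 to 5% nitric acid until the blank returns to baseline. If it stays high, replace the pump and uptake tubing, then clean the spray chamber, nebuliser and, if necessary, the cones. Recalibrate once it is clean.

Set the rinse time by running the top standard followed by several blanks. Start with two to three minutes, and extend it until the residual signal is below 1% of your weakest digest. Run pellet digests first and supernatants last, diluted into the calibration range, and lower the top standard if it far exceeds what you need. Put a blank after each high solution, and a blank and check standard every ten samples.

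Finally, measure one digest both early and after the top standard and rinse. Agreement within about 5%, with no downward drift, confirms the fix.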